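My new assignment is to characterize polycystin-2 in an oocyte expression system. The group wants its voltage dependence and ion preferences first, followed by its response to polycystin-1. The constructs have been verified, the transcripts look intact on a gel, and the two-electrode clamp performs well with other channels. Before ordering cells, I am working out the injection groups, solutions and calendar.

Most people would wait two or three days, see nothing, and reach for the overactive F604P mutant. That abandons wild type too soon. About 90 ng can yield current by day 7 without any partner, despite yielding none on days 3–5. Slow surface accumulation might explain this, but that is unproven.

The mutant would also compromise my last aim. Kappa signal peptide polycystin-1 enhances wild-type current and lessens rectification, while it cuts F604P's inward current and steepens rectification.

My calendar therefore runs for a week, with 90 ng delivered in 50 nL. I need extra oocytes, which I will keep in standard ND96 and antibiotic at 16–18 °C. F604P, if included, stays at 30 ng to spare the cells. Because the evidence is limited to one laboratory using continuous shaking, I will begin with 30, 60, 90 and 120 ng, check day 5 as well, and pick whichever healthy group stands clearly above water-injected cells of matching age.

For recording, I need buffered 100 mM NaCl with no calcium added, as calcium dampens the current. I will hold at −50 mV and take the final current of 400 ms steps, every 20 mV from −100 to +100 mV.

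Then I have to rule out an artefact of age. The most convincing sign will be suppression by an equal amount of D643K mRNA, which should do nothing to background alone. I also want extracellular tag staining on intact cells, scaled curves that depart from controls past about +25 mV, and a straighter curve with greater inward current in 100 mM KCl.

For selectivity, I expect K⁺ > Na⁺ > Ca²⁺ > NMDG⁺ in 100 mM chloride salts. For the monovalent ions, I can use P_X/P_Na = exp[F(E_X − E_Na)/RT], where E is reversal potential. Adding 10 µM T16A(inh)-A01 will reduce calcium-activated chloride current without eliminating it.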